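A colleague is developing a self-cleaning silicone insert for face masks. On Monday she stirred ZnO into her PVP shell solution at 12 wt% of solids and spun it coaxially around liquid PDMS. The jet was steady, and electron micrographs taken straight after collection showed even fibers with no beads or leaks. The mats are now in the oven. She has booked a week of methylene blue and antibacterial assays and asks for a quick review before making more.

Before using that booking, she should wash a cured piece, image it, and measure its airflow. ZnO in a shell around uncured silicone can leave an almost impermeable film, even when only about 1 wt% survives washing. Her micrographs cannot exclude this, since PVP supports each fiber whatever is happening inside. Nor can her assays, because a sealed film can still bleach dye and kill bacteria. The particles may disturb crosslinking or encourage the layers to mix, though neither explanation is proven.

The essential change for the next batch is to finish the silicone network before it meets any ZnO.

1. Spin with plain PVP as the shell onto a mesh at 100 °C, and cure at that temperature for 24 hours. Make several extra mats as controls, since even particle-free mats often miss the airflow target.
2. Strip the PVP with three ethanol rinses.
3. Submerge the supported mat in isopropanol containing 0.1–0.35 mg/mL ZnO, supplying 4–14% of the membrane's mass. Volume equals ZnO mass divided by concentration, so a 60 mg membrane supplied at 10% needs 6 mg, or 24 mL at 0.25 mg/mL. Expect aggregates if the supply exceeds about a fifth of the membrane's mass.
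4. Graft under 365 nm light at 5 mW/cm² for two hours, then rinse and dry.
5. Look for fused fibers and measure airflow, aiming for the mask range of roughly 80–180 L/(m²·s) at 100 Pa.
6. Test activity against a UV-exposed, particle-free mat and choose the lowest adequate loading. Around 3 wt% retained may give no benefit, while around 7 wt% should be active but can make airflow less consistent.
7. Measure filtration separately. Alcohol removes electrostatic charge, and one layer may let through about a third of submicron particles.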